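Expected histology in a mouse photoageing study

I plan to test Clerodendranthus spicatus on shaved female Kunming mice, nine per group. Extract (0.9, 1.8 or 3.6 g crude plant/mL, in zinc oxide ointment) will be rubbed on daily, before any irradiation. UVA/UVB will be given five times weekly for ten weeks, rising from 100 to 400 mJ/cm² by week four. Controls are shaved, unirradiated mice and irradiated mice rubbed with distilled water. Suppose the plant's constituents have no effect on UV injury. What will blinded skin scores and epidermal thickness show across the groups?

If the plant does nothing, my first expectation is that all the irradiated groups should look alike. But I need to check what else differs between them. The extract groups are coated in zinc oxide ointment before exposure, while the irradiated controls get only water. Zinc oxide is a broad-spectrum sunscreen, absorbing UVB and much of UVA, and the ointment typically contains roughly 15–20% of it.

Would that be enough to matter? Even a thin, uneven film with a protection factor of only three or four would cut the top dose of 400 mJ/cm² to around the starting dose. Grooming will remove some, but the ointment is tenacious and is reapplied daily before exposure. I would expect a substantial reduction in the UV reaching the skin throughout the ten weeks.

I also wonder whether rubbing with water changes the controls' injury. Hydration can slightly increase UV transmission through the stratum corneum, and friction can cause mild thickening. However, a brief wetting dries quickly, and the extract groups are rubbed too. Those effects should be small beside a mineral sunscreen.

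I therefore expect the water-treated irradiated mice to have the worst skin scores and thickest epidermis, the unirradiated mice to have the best scores and thinnest epidermis, and all three extract groups to look clearly protected, possibly approaching the unirradiated group. The three doses should be similar if they contain the same amount of zinc oxide, with no true extract dose response. Blinded scoring will faithfully record this protection, which could easily be credited to an inactive plant. To test the extract, I would add an irradiated group given the same ointment without extract and use that as the comparator. Better still, I would use a base that doesn't absorb UV, with its own vehicle control, and apply it after irradiation.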